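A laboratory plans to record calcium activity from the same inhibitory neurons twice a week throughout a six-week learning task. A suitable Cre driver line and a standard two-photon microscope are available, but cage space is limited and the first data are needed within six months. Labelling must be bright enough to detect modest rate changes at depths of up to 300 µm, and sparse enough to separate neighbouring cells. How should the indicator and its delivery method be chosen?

I would inject a Cre-dependent AAV expressing jGCaMP8s into the driver line. It is sensitive enough for modest rate changes and needs no extra breeding, which suits both the cage limit and the deadline.

Start with AAV1 or AAV9 carrying hSyn-FLEX-jGCaMP8s at about 1 to 3 × 10¹² vg/mL, injecting 50 to 100 nL at three sites and fitting the window in the same surgery. Begin imaging three weeks later at 920 nm. Cre restriction usually makes interneurons sparse enough to separate.

First, test two or three dilutions in a few mice and follow them for nine weeks, since overexpression is the main risk. Choose the lowest dose that works at 300 µm without filled nuclei or slowing transients. This still leaves time for the main cohort.

The alternatives suit particular needs:

- Choose jGCaMP8m if timing matters more, or if fast-spiking cells push 8s towards saturation.
- Use systemic PHP.eB delivery for wider, more even labelling in a permissive strain such as C57BL/6, accepting dimmer cells.
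- Cross to a reporter such as Ai162 if long-term stability outweighs breeding time and cage space.

A co-expressed red marker makes quiet cells much easier to track. Include a few mice imaged on the same schedule without training, so that expression drift is not mistaken for learning.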